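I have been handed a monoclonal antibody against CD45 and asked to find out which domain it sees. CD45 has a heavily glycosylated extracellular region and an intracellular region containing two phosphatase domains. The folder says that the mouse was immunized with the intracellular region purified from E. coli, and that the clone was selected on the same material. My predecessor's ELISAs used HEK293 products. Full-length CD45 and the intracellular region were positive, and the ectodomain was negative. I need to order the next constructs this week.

My instinct is to split the positive region and leave the ectodomain alone. Is there any reason to distrust that negative?

There would be if this antibody recognized glycans. With such antibodies, a big fragment can show nothing while one of its domains binds strongly, even when the same cells made both. I would then test every domain, remove each glycan site from any that bound, and confirm the candidates in the intact antigen.

But this clone was raised and selected on a bacterial copy of the intracellular region. That material had neither N-linked glycans nor any ectodomain sequence. The antibody binds polypeptide in the intracellular region, and the negative ectodomain is exactly what I should expect. Ordinary subdivision will do.

First, I will order tagged constructs for each phosphatase domain, keeping the membrane-proximal segment with the first and the tail with the second. I will let them overlap across the linker so that I don't cut through a short epitope. Bacterial expression is fine, since the antibody already recognizes bacterial material.

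Second, I will check their size and purity on a gel and coat equal molar amounts. The entire intracellular region will be my positive control, and an unrelated protein with the same tag will be my negative control. An anti-tag antibody will show whether each construct has coated.

Third, I will run duplicate dilution series, subtract the blanks, and compare each curve with that of the entire region.

Fourth, I will trim the flanking segments from whichever construct binds, to distinguish the domain itself from its neighbors. If both bind, I will examine the overlap and consider a feature shared by these related domains. If neither binds, I will truncate the entire region gradually, because the epitope may need both domains.

Finally, I will report the smallest piece that retains binding. This week's order needs no extracellular domains and no glycosylation mutants.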